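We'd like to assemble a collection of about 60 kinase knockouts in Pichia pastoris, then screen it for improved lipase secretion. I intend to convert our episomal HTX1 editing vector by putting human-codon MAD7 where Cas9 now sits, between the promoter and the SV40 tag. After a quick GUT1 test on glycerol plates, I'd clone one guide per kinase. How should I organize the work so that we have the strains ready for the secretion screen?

Settle the nuclease construct before cloning any kinase guides. Human-codon MAD7 with the SV40 nuclear localization signal gives few or no GUT1 mutants in this system, and troubleshooting only guides would miss the fix. Put the signal from the host's Set7 protein on the C-terminus instead, which edits far better.

Use Inscripta's E. coli scaffold, and copy a human-codon sequence proven with Set7 without letting the vendor reoptimize it. Failing that, compare several, since versions range from roughly 20% to 90% edited colonies.

Transform 100 ng each of the Set7 and SV40 plasmids with the same proven TTTN-PAM GUT1 guide. Test about 40 random colonies apiece for weak growth on 1% glycerol minimal agar and normal growth on YPD.

Good GUT1 editing won't guarantee the collection. With one guide per gene, expect even the best Set7 construct to edit only about a quarter of kinases, against about two-thirds for Cas9 with its own guides. Compare both tags on a few kinases, order spare guides, and keep Cas9 with SV40 for the genes you miss.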